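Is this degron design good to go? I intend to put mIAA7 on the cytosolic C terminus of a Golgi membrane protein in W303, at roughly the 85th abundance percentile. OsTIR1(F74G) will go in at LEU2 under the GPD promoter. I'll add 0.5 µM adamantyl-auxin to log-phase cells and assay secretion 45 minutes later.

Best answer: You've picked the top of a range without trying the middle. Many processes lose efficiency up there, as unproductive events start to crowd out useful ones. A magnetically driven freezer mill can grind root less finely at full speed than at moderate speed, perhaps because its impactor no longer has time to travel the whole way.

GPD, also called TDH3, is full speed for receptor expression. You could end up with enough residual protein to sustain secretion, and decide that your target is dispensable.

Swap it for ADH1. The extra receptor from GPD buys nothing, and for some targets it means both more degradation without auxin and less complete removal with it. With ADH1, proteins like yours can be about 90% gone at 30 minutes and over 95% gone at 60. Check the untreated level against a tagged strain with no receptor, then sample at 15, 30, 60 and 90 minutes. Troubleshoot any plateau above 10% before trusting the secretion assay.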